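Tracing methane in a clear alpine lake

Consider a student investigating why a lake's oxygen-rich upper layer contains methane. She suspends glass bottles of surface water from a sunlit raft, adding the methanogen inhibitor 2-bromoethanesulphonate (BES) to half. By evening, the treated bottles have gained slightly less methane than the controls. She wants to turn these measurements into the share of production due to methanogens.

A small decrease need not mean a small share. In oxygenated, lit water, BES can boost methane production, even without detectable methanogen activity. Thus, control rate minus BES rate equals inhibited methanogenesis minus stimulated production. Substantial inhibition could be almost cancelled, although such cancellation is inferred and has not been demonstrated.

She should therefore assay transcripts of the methanogen gene mcrA, especially in the controls, before and after incubation. Expression alongside a decrease under BES supports some contribution of unknown size. Absence in a sensitive assay supports a minor one. Until then, she can report only BES's net effect.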